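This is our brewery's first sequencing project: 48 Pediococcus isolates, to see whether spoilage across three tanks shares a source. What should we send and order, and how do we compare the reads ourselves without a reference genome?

I'd send pure cultures to a microbial sequencing service and order DNA extraction, Illumina 2 × 150 bp whole-genome sequencing at 60× or more, and assembly. For Pediococcus, 150 to 200 Mb per isolate is plenty. Ask for both the FASTQ reads and FASTA assemblies.

Purify each isolate from a single colony on MRS, grown anaerobically at about 25 °C for up to a week, and keep a frozen glycerol stock. Follow the provider's shipping instructions, and warn them that these need lysozyme and may be ropy. Record tank, date and yeast batch, and send two isolates twice as controls. Include any isolates from pitching yeast, hoses or fillers, since tanks alone can't identify the source.

For the comparison, install SKA2 through Bioconda on a laptop (using WSL on Windows). I'd use the assemblies, which should be roughly 2 to 2.5 Mb. Confirm species, then run ska build with -k 31 and ska distance within each species. Reads work directly too, but low coverage can hide differences.

Your duplicates should differ by about zero SNPs. Isolates from different tanks within roughly ten SNPs, sharing nearly all their k-mers, suggest a common source or transfer, while hundreds indicate separate strains. Intermediate distances may mean a long-term resident strain, so read those alongside your repitching and transfer records.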